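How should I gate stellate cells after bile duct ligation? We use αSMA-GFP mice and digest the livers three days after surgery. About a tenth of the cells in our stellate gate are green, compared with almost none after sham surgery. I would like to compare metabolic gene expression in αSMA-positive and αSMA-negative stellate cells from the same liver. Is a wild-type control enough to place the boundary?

A wild-type control defines background, but cannot reveal αSMA-positive cells that have no GFP signal. While a marker is switching on, its reporter can trail it by days. In the heart four days after infarction, expect this kind of reporter to miss roughly four fifths of αSMA-positive cells even though most green cells are genuine, with good agreement by about day 10. That evidence is limited to one line, and lag is only the likely explanation. Your livers may show none, so test them.

1. Run a pilot on day 3. Co-stain GFP and intracellular αSMA within your stellate gate, excluding immune, endothelial and vascular smooth muscle cells.

2. Set thresholds with ligated nontransgenic liver, fluorescence-minus-one controls and uninjured stellate cells, all processed identically.

3. Measure sensitivity, s, the share of αSMA-positive cells that are green. This is the number most easily overlooked. Also measure purity, v, the share of green cells containing αSMA, and p, the share of stellate cells containing αSMA.

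4. Calculate contamination of the negative gate as c = p(1 − s) / (1 − ps/v). Do this even with good sensitivity, because contamination rises with p.

5. Sort live on GFP if s and v exceed 90% and c is below 10%, treating these as working targets. Otherwise, validate a later day, accepting that the biology changes.

6. If agreement is poor and day 3 is essential, sort on protein. Apply fixable viability dye and surface antibodies, fix and permeabilize under RNA-preserving conditions, and stain αSMA with RNase inhibitors. Collect antibody-positive cells and cells negative for both antibody and GFP. Pilot RNA quality, and use fixation-compatible extraction and library preparation. If you need living cells, describe the comparison as reporter-positive versus mixed.

7. Before sequencing, check αSMA protein and Acta2 RNA in both fractions, especially the negative one. Rechecking GFP only tests the sorter.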